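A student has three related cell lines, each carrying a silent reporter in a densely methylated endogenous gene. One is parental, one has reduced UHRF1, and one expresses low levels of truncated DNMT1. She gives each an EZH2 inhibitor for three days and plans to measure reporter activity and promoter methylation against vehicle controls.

1. Which line should respond most?

The DNMT1 mutant should, plausibly tenfold or more, with the others well behind. EED and class I HDAC inhibitors act similarly.

2. Must its promoter have lost methylation?

No. She should expect unchanged methylation and verify that by bisulfite sequencing.

3. Why does starting methylation fail to predict the response?

Truncated, scarce DNMT1 probably maintains methylation while recruiting repressors inadequately, so equally methylated genes need not be equally silenced. Support is limited to one allele and background. Adding back full-length DNMT1 would test the explanation.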